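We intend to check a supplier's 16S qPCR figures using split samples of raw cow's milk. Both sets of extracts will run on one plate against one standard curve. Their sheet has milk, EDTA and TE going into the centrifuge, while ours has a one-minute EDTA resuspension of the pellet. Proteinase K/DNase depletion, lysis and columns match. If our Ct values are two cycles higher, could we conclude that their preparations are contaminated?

Calibration would be most people's first worry, but a shared plate and curve remove it. The remaining difference is whether the sample's main solids are dispersed before or after being forced together. Two procedures can use the same chemistry and still perform unequally, because a reagent acts on a free suspension in one and has only a moment with a compressed deposit in the other.

Your deposit will be a clot of casein and cells, which their procedure avoids. Residual casein probably interferes with proteinase K, although the contributions of timing, dose and contact time haven't been separated. Your route gives Ct values about 1.6–2 cycles higher, equivalent to three- to fourfold less signal at high efficiency. A two-cycle gap is therefore what you should expect with perfectly clean work on both sides. You would be accusing the supplier of adding signal that your own method had lost.

Put your EDTA in before the first centrifugation too. Mix 45 mL milk with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, spin at 13,000 × g for 20 minutes at 4 °C, and make sure that no clot forms. Ask for extraction blanks from both laboratories to address contamination directly. Then run replicate aliquots of one milk through your old and revised methods. If the EDTA step explains the gap, early addition should bring your Ct values down to theirs.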